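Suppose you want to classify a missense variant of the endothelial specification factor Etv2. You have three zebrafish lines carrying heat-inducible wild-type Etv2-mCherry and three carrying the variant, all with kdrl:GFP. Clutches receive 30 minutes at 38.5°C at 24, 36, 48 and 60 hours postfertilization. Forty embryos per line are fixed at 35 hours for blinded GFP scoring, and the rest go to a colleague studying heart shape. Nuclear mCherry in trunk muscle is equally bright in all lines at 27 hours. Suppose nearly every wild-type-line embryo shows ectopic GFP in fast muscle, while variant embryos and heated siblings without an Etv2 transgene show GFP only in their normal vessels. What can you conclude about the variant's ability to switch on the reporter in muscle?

Start with what the scored embryos actually experienced. They were fixed at 35 hours, so they received only the pulse at 24 hours. The other three pulses concern your colleague's fish, and any cumulative heat damage cannot affect your result. You are looking at the response eleven hours after one induction.

Is that long enough? Heat-driven transcription begins within minutes, and the fusion protein is visible in nuclei by 27 hours. That leaves eight hours for reporter transcription, translation and GFP maturation, which together should need only a few. Muscle may become less responsive as it matures, but the wild-type embryos show that both the timing and the interval were adequate.

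Next consider whether the variant simply failed to reach its workplace. Equal nuclear mCherry in trunk muscle argues against poor induction, failed import or very rapid destruction. It does not prove that the Etv2 portion folds properly or persists equally long, but those would be explanations for a defect in the variant. An unlucky insertion site is also unconvincing, since three lines agree on each side and their expression is matched.

Could the positive signal mislead? Heated siblings lack muscle GFP, so heat alone is insufficient. Bleed-through from mCherry should appear equally in the variant lines. Meanwhile, normal vessel GFP in the variant embryos shows that their reporter is present and survived fixation, although it says nothing about variant activity, because they still have their own Etv2. With blinded scoring, nearly 120 responders against none of 120 is far beyond ordinary sampling variation.

What remains is the detection threshold. A protein driving transcription at a small fraction of the normal rate might leave too little GFP to see by 35 hours.

I would conclude that the variant is strongly impaired in switching on kdrl:GFP in fast muscle, with no detectable activity after a pulse that works reliably for wild-type protein. I am quite confident of that reading, and it needs no further control. Report it as loss of function in this assay, which leaves open whether the protein retains slight activity or works better in its normal endothelial setting.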